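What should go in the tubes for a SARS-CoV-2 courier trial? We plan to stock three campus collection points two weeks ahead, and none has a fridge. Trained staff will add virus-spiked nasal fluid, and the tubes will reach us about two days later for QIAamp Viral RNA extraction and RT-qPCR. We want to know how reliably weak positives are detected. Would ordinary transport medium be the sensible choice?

Your unrefrigerated wait suits proteinase K in plain water. The dilute enzyme stays active for over two weeks at room temperature, and SARS-CoV-2 RNA in spiked nasal fluid keeps in proteinase K water for three days, though preservation with aged enzyme is unconfirmed. Unlike ordinary medium, it lets you digest samples without uncapping them.

Prefill with 1 mL at 0.4 mg/mL. Within three days of sampling, heat the closed tubes under containment at 37°C and then 75°C, for 30 minutes each. Still handling them as infectious, extract 140 μL and elute in 40 μL.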